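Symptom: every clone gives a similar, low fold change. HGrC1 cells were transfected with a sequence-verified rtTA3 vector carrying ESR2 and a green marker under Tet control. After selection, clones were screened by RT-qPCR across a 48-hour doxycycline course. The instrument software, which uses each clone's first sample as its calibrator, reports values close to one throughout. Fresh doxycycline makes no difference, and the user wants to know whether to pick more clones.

Likely cause: The clones may all be expressing well. HGrC1 contains the Tet-Off transactivator tTA, introduced during immortalization, and it drives the vector before any drug is added. Doxycycline inactivates tTA while activating rtTA3, which should leave output broadly similar. The exact balance is uncertain and must be measured.

Diagnosis: Export the raw Ct values, because calibration sets even a very high baseline to one. Subtract reference Ct from transgene Ct in untreated samples, and view those cultures under a fluorescence microscope. Dark cells with little transcript suggest a delivery or activation fault. Green cells with abundant transcript suggest continuous expression. Confirm the source in parental cells using a Tet-responsive reporter without rtTA, which should give a strong signal that doxycycline reduces.

Remedy: Further screening is unlikely to help, since the clones share the same host machinery. Keep several as constitutive ESR2 lines and compare them with marker-only lines selected in the same way. If an off state is essential, change to a cumate system or another host, checking its engineering history first. Hosts without tTA should show ordinary Tet-On behavior.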